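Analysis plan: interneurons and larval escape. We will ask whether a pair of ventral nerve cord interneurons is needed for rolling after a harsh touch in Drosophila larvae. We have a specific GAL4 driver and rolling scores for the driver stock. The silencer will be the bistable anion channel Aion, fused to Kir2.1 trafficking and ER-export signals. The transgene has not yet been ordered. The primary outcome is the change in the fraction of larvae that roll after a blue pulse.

We will build the construct in 5xUAS pUAST-attB at attP2. With these signals, Aion at the customary 20xUAS can impair behavior before activation. Light could still reduce rolling significantly, but the depressed baseline would understate the neurons' role. Evidence that 5xUAS suffices comes from one neuron type, so we will validate our line.

The first analysis will compare unlit, retinal-fed, driver-plus-Aion larvae with driver-only and effector-only controls. If they differ, we will exclude stray light, apply 595 nm closing light, and retest. A persistent deficit will require lower expression before the primary analysis proceeds.

We will then score rolling before opening, after about 5 seconds of 460 nm light at 8 mW/cm², and after closing. GtACR1 under the same driver will be the benchmark.

We will keep the lowest tested expression giving a normal baseline, adequate inhibition, and recovery. Should we substitute the potassium channelrhodopsin KCR1, we will run the same baseline check on its validated 20xUAS lines, since it is untested at 5xUAS.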